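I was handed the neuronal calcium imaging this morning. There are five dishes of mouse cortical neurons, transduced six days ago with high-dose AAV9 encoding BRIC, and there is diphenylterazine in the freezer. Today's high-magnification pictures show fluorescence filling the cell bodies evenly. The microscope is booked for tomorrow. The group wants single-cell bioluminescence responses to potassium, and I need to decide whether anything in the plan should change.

The sensor here is BRIC, which matters for a day 7 recording. I would worry about that date with heavily expressed Orange CaMBI 110, which can form widespread puncta by day 5 and leave cells fluorescent but dim and unresponsive. Its two dimeric fluorescent proteins may cross-link, although that is unproven. BRIC carries a single monomeric one, and CaMBI's schedule does not transfer to other sensors. Today's evenly filled cells agree with that. I have no reason to restart the cultures or move the session, so I am keeping tomorrow's booking.

I will add diphenylterazine, collect light through a high-aperture objective, record a baseline and depolarize with about 30 mM final potassium. After subtracting background, I will fit the decay in each cell's unstimulated frames, divide its trace by that fitted baseline and subtract one. Our ordinary criteria for focus and cell health will decide which neurons count. A calcium-insensitive luciferase control should barely move when I add potassium. Then I can send the group their traces.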